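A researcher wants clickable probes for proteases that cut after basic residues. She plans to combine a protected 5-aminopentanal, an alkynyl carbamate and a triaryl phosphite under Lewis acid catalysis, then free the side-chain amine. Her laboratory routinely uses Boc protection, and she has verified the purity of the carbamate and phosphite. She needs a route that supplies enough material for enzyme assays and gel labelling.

Carry the side-chain nitrogen as an azide, because this choice largely decides whether there will be enough product.

Question 1. Why should she abandon Boc here?

Mono-Boc aminopentanal cyclises. Adding a second Boc looks like the cure, yet the condensation then gives 5% at most, perhaps because the Lewis acid strips one group off. Phthalimide creates a later problem, as hydrazine can cleave phosphonate esters. With 5-azidopentanal she can expect around 60–70%, even with an alkyne present. Boc remains serviceable for aniline and piperidine side chains.

Question 2. How does she make the probe?

She first heats 5-bromopentan-1-ol with aqueous sodium azide at 80 °C for 18 hours. She extracts into ether and washes away inorganic azide before any exposure to acid, copper or dichloromethane. Because small organic azides can explode, she works on a small scale behind a shield and never distils them. Dess-Martin periodinane in dichloromethane, for 4 hours from 0 °C to room temperature, then supplies the aldehyde.

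She stirs this with the carbamate and phosphite for 16 hours at room temperature. Triphenyl phosphite calls for catalytic copper(II) triflate in dichloromethane, without reductants that could trigger cycloaddition. The 4-acetamidophenyl phosphite calls for boron trifluoride etherate in acetonitrile, while the 4-chlorophenyl version is unproven and needs screening.

Finally, she treats the product with polymer-supported triphenylphosphine in THF for about 72 hours at room temperature, with water to hydrolyse the iminophosphorane, and filters.

Question 3. What must she check?

Published experience is slight, so she pilots both condensation and reduction. Her starting amount equals the required moles divided by all the fractional yields multiplied together. Infrared spectroscopy should show azide loss, while NMR and mass spectrometry should show an intact alkyne and two aryl esters. She then runs progress curves, jump dilution and inhibitor-pretreated controls, since a gel band alone cannot prove irreversible inhibition.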